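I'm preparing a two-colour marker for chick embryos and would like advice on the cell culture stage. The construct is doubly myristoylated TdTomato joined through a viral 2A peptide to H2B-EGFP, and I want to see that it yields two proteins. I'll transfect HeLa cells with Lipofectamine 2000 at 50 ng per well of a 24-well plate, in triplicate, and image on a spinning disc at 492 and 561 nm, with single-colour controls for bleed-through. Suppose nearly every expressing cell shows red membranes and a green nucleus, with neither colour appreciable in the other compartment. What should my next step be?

Let's draw what happens if 2A fails. We get one chain of roughly 100 kDa carrying both colours. Whether the membrane anchor or the histone wins, red and green travel together, giving green membranes, red nuclei or both. The tags alone cannot pull the colours apart, so a largely uncleaved product cannot give our picture.

Could maturation or turnover hide a fusion? Both fluorophores mature within roughly an hour or so, against a day or more of expression, so neither should stay dark. A small uncleaved fraction, perhaps 5–10%, could escape notice, especially as green spread over the membrane, but it would not spoil the marker.

Could we saturate the targeting? For a plasmid of roughly 7 kb, 50 ng is about seven billion copies, or tens of thousands offered per cell, with far fewer reaching nuclei. That is about a tenth of a usual dose. Overloading myristoylation or chromatin incorporation would give diffuse signal, which we do not see, and the low dose mainly limits how many cells light up.

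We can therefore take this as good evidence for two correctly targeted proteins, and our next step is a pilot electroporation in chick embryos, checking brightness, the same colour separation and normal development. The 2A mechanism works across vertebrates, so we expect it to carry over. A western blot, looking for roughly 42 kDa H2B-EGFP against the 100 kDa fusion, is needed only if we want a figure for cleavage efficiency.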